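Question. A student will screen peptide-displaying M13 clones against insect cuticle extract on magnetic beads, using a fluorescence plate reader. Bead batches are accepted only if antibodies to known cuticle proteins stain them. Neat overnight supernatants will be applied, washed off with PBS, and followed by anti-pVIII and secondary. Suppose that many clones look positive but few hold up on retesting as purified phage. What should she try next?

Model answer. Failed coating would be most people's suspect, but the batch test excludes it. What remains uncontrolled is how much material each sample contributes. Wherever detection counts all retained particles alike, the richest samples leave the most stray signal and drift over the pass mark. Her richest samples are the high-yielding cultures, so she may be selecting for phage production.

She should try moving the first wash to after the primary antibody. In scFv screens by bead cytometry, this can lower background and make it less sensitive to titre. Competition from unbound phage probably leaves less antibody for stray particles, while still permitting binders to be seen.

Whether this extends to her peptides and reader needs testing. She should run peptide-free phage from 10^8 to 10^10/mL both ways, ideally beside a confirmed binder to reveal any dimming. In the new arm, anti-pVIII goes straight into the bead and supernatant mixture at 1 µg/mL for an hour, followed by one PBS wash and the secondary. If that baseline is flatter and tighter, she should rescreen in that order.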